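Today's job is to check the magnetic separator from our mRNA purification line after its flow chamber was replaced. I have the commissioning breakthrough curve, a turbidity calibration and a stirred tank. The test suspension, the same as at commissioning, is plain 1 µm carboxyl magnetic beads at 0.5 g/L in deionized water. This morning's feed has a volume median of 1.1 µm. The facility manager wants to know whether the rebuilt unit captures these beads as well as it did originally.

The obvious approach is to repeat the commissioning run in water and overlay the curves. Is there any reason to distrust that here?

Water causes trouble when oligo(dT) beads carry RNA. Those can gather into clusters several micrometres across within minutes, even under strong stirring, although they stay single in high-salt binding buffer with SDS. Clusters are caught more readily and give less turbidity per gram, which makes a separator look too good. My beads are plain carboxyl beads, with no RNA to link them. They stay single in water, and this morning's median agrees. I can use the ordinary procedure.

1. I will flush the chamber and zero the turbidity meter on deionized water, making sure no bubbles remain.
2. I will stir the 0.5 g/L feed to prevent settling and check a few known dilutions against the existing calibration.
3. I will match the original flow rate, magnet setting and temperature, so that the chamber is the only change.
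4. I will pump the feed through and log outlet turbidity against delivered volume until breakthrough is clear.
5. I will convert turbidity to concentration and calculate the captured fraction as 1 − c_out/c_in, where c_out and c_in are the outlet and feed concentrations.
6. I will plot c_out/c_in against the bead mass delivered and read off the loading at the breakthrough threshold used for commissioning.
7. I will clean out the beads, repeat the run to judge the scatter, and compare capture and loading with our acceptance limits.

If both fall within those limits, I will sign off the repair. If they fall short, I will look at chamber alignment, trapped air and bypass flow. The report will state that it compares the hardware before and after repair using carboxyl beads in water, which is exactly what the manager asked for.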